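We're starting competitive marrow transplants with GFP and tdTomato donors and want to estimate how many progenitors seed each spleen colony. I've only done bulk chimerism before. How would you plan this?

I'd transplant few enough cells to get separate colonies, then score each for colour. Expect about one founder, since spleen colonies at low doses are generally clonal.

1. Mix donor marrow 1:1 and confirm the ratio by flow. Check that both reporters label erythroid cells, which dominate many colonies and can be dim.
2. Using your approved lethal irradiation protocol, inject 25,000, 50,000 or 100,000 cells intravenously into about five mice per dose. Expect roughly one colony per 10,000 cells. Include single-colour recipients and uninjected controls for endogenous colonies.
3. Harvest on day 12 for multipotent progenitors, or day 8 for mainly erythroid ones.
4. Photograph spleens fresh, because Bouin's fixative ruins fluorescence. Dissect separate nodules for flow, excluding doublets and setting a threshold for stray cells using the tissue between colonies.
5. Count green-only (G), red-only (R) and mixed (B) colonies, with mice as replicates. With equal seeding, one founder gives no mixed colonies, two give 50% and three give 75%. Unequal seeding makes mixed colonies rarer, so use the Poisson estimate λ = ln(1 + B/R) + ln(1 + B/G), which allows for it. Mean founders per visible colony is λ/(1 - exp(-λ)).

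If mixing falls with dose, it probably reflects neighbouring colonies merging, which cryosections can help confirm. No mixed colonies among 100 puts two-founder colonies below about 6% with 95% confidence, provided the colours are about equally common. If mixing stays high, barcoded donors will resolve founder numbers better.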